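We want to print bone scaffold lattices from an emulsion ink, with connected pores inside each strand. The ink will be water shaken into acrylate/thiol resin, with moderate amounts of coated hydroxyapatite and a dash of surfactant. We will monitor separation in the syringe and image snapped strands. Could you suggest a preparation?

Introduce the surfactant, diluted in monomer, immediately before shaking in your last water portion. In bulk foam, this gives stability and connected pores. Initial observations indicate that premixing it prevents stability, while adding it after the water leaves pores sealed.

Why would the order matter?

Nobody has established that. Early surfactant might alter particle wetting, and waiting might let particles anchor. The sealed pores could simply reflect insufficient surfactant or mixing.

Findings vary across labs, so print all three versions, matching dose and mixing. Choose the simplest stable ink whose strands show windows.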